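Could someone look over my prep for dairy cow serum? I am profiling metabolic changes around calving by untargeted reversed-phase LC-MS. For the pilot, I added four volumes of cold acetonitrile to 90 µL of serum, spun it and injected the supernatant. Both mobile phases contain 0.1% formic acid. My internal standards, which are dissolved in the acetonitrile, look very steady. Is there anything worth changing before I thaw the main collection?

**Best answer:** Bring the serum to 1% (v/v) formic acid before any acetonitrile touches it. Mix your 90 µL with 10 µL of 10% aqueous formic acid, vortex for 30 seconds and hold on ice briefly, for the same time in every tube. Add 400 µL of cold acetonitrile, vortex, chill for 30 minutes and spin at 16,000 × g for 15 minutes at 4 °C. Blanks and pooled controls get the same treatment.

This tends to raise signal in both polarities and improve repeatability, chiefly in positive mode. The unproven explanation is that acid frees hydrophobic metabolites that would otherwise sink with their carrier proteins. Your standards never equilibrated with those proteins, so they can look steady despite such losses. Weaker acid falls short, and neither your mobile phase nor acid added to the finished extract makes up for the step.

The evidence is from one laboratory, so first prepare at least five portions of a cow pool each way. Switch if intensities rise, coefficients of variation fall and your key analytes survive.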